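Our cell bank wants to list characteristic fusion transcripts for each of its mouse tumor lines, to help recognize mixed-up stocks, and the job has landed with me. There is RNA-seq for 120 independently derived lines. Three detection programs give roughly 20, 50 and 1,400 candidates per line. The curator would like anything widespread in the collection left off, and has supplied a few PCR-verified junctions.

That figure of 1,400 stands out beside 20 and 50. In a combined list, "widespread" would really mean "often reported by the third program." A junction truly unique to one line could be thrown out because that program imagines the same pair in dozens of others.

I'll reconcile gene symbols, treat A–B and B–A as one pair, and record who called it, with direction, breakpoints and read support. The first gate is two programs concurring in one library. The second is recurrence among calls passing the first, so a pair is dropped if it is corroborated in more than 12 of the 120 lines. I need to check that no real fusion is expected near that 10% mark.

I'll compute recurrence program by program too. If only the third sees a pair everywhere, its vote gets discounted and I inspect the remaining support. Markers must also have four reads in some program and not join same-strand genes closer than 200 kb.

I'm extrapolating from limited clinical experience, so the verified junctions must pass unaided, each with its own line excluded from the counts.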